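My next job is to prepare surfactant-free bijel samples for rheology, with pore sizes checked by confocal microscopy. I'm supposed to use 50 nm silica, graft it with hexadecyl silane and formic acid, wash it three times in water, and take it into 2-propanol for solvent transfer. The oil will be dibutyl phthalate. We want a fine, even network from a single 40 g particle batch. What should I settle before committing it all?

The detail that catches my eye is an acid catalyst followed only by water washes. With acetic acid and dodecyl chains, three washes leave silica near pH 3. In diethyl phthalate fibers at 13% grafting, raising that to pH 8 before the alcohol cuts pore size about tenfold. My silica, chain, acid and oil all differ, so I expect some benefit but need to see it in my own samples.

I'll graft a small lot and read its pH after washing. If it is already around 7 to 8, I'll skip the base. If it is acidic, I'll keep one portion untouched and take two others to pH 7 and pH 8 with 0.1 M NaOH. Each will be centrifuged and redispersed twice in 2-propanol, then extruded identically. I'll compare pores from core to surface, since dried-film contact angles could easily miss the difference.

If an adjusted portion is finer, all 40 g gets that pH. If the untouched portion is equally fine, I'll use the particles as washed. If all three are coarse, I'll revisit the grafting level before making the large batch.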